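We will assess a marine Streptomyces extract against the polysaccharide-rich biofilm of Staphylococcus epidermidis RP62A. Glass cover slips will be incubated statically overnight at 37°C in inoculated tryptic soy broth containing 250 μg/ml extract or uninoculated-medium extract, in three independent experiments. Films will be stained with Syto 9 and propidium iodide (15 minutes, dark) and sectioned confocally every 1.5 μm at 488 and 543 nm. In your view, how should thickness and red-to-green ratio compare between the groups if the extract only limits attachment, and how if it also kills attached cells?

My first question is whether propidium iodide can reach dead cells beneath all that polysaccharide. An overnight film might be roughly 10 to 30 μm thick. Even if the matrix slows the dye to 10 μm²/s, dozens of times below its rate in water, it crosses in a minute or two, against fifteen allowed. Could it run out? A billion cells contain roughly 4 nmol of base pairs, or about 1 nmol of binding sites, while a few hundred microlitres of a typical 30 μM stain supplies around 10 nmol. Neither limit looks likely to hide killing.

The optics also seem adequate. I would get about seven to twenty sections through a control film, enough to see substantial thinning, with only modest attenuation at those depths.

I also wonder about extracellular DNA staining red. It will contribute some baseline, but RP62A's matrix is mainly polysaccharide, and diffuse staining looks different from brightly filled cocci. It is unlikely to rival substantial killing.

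If the extract only limits attachment, I expect a thinner, patchier film that is mostly green, with a red-to-green ratio close to that of the medium-extract control. If it also kills attached cells, I expect a thinner film with a clearly higher ratio and many red cocci. Thickness falls in both cases, so the ratio is what separates them.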